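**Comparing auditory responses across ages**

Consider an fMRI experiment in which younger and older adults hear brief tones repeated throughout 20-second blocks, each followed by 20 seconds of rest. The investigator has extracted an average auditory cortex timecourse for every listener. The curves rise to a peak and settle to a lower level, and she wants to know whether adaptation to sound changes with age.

The usual index, late minus early response, confounds adaptation with undershoot. Each tone leaves a negative tail, and these accumulate, lowering the plateau while largely sparing the peak. Equally adapting groups can therefore decline differently.

Using percent change from the four seconds before onset, average 4–6 s (transient), 12–20 s (sustained), and 26–30 s (offset). Compare all three between ages, then compare sustained responses in offset-matched subgroups. Altered adaptation becomes more credible if the gap survives with comparable transients and offsets. Evidence for this confound is limited, so check your own offsets.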